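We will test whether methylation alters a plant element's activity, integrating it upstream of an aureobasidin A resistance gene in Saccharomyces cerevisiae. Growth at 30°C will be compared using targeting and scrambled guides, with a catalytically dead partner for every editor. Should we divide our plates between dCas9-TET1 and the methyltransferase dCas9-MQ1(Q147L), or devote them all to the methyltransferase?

Comments: Bound dCas9 might obstruct transcription, but the dead partners will show that.

An addition-only design can fail when the host has already provided what is added. Agroinfiltrated leaves probably methylate some reporters, so that it takes a demethylase to reveal the dependence. That requires a host able to methylate DNA, and this yeast cannot. The element starts bare, and TET1 would have nothing to remove. Take the second option.

1. Express active or dead MQ1(Q147L), testing central, terminal and scrambled guides separately.
2. Compare growth on aureobasidin A across at least eight colonies each.
3. Check that methylation inhibitors reverse any effect.
4. Limit a negative conclusion to yeast, which lacks plant regulators.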